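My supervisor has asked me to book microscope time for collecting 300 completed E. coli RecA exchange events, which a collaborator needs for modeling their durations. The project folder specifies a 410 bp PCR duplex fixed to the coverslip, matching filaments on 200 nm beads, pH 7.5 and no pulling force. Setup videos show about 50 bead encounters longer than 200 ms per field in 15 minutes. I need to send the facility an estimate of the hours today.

I must change the target before booking, because this blunt duplex would yield almost nothing at pH 7.5. I will anneal a central 330-nucleotide strand to the 410-nucleotide anchored strand and gel-purify the hybrid, leaving two 40-nucleotide tails complementary to the invader.

Assuming 0.15 of encounters survive washing and 0.65 of those move like full duplex, I need 300 / (50 × 0.15 × 0.65), or 62 fields. That is about 16 recording hours. These assumptions are thinly supported, so I will pilot first. Our collaborator should also know that tails may change how exchange starts.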